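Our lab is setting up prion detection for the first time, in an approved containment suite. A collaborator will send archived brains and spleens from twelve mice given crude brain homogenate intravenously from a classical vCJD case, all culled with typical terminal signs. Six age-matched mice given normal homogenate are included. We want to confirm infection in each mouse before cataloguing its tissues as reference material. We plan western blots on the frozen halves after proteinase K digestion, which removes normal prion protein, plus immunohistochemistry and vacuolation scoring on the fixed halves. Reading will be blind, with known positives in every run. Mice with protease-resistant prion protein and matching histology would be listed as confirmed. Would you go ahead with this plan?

What would worry me most is a truly infected mouse failing your definition. Prion disease can occur with little detectable protease-resistant protein, particularly with unusual inocula or on crossing a species barrier. Does that fit here? These mice received crude brain from classical vCJD and reached typical terminal disease. From what is known of that agent, such animals generally have abundant resistant protein and clear brain pathology. Nothing stated suggests an atypical syndrome, so I can't justify adding an amplification assay or further passage.

Might the intravenous route leave infection confined to the spleen? It could early in incubation, but terminal neurological signs indicate that disease has reached the brain. Spleen levels can vary with the mouse line, and a weak spleen wouldn't undo a convincing brain result.

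Could you merely be detecting leftover inoculum? After intravenous dilution and months of incubation, that is an implausible source of a strong brain signal. It also wouldn't account for deposits in the tissue accompanied by spongiform change, which your definition requires through matching histology.

Then there is the fact that you're new to the methods. Incomplete digestion could leave normal prion protein looking like a positive, but the six control mice would expose that. Excessive digestion or failed staining would show up in the known positives. Age-related vacuoles and nonspecific staining are covered by age matching and blind reading. Archiving doesn't trouble me much either, because the resistant protein is very stable in frozen tissue, and the blot and histology use separately preserved halves. Disease after intravenous exposure should be broadly bilateral, so dividing the brain is unlikely to create disagreement.

Lastly, the claim matches the evidence. You want to confirm infection in each animal, without assigning a titre or declaring an unconfirmed mouse free of prions. I'm confident these methods suit that purpose, and I'd expect most or all twelve to qualify. Yes, I would go ahead with the plan unchanged.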